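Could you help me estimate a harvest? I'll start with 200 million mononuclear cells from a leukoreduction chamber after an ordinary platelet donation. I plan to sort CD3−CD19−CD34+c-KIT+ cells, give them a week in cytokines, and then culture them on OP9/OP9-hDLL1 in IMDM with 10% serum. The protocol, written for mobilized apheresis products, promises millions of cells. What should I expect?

Your forecast carries a yield over from one kind of donor to another. Matching surface markers don't guarantee matching growth, and cells from the new source may depend on support that the original ones could do without.

Platelet donors aren't mobilized, even though they also undergo apheresis. You'll have roughly 30,000 progenitors, which may not expand at all during the cytokine week and can grow weakly on OP9-only feeders. Even with direct plating on those feeders, you might harvest just a few hundred thousand live cells.

I would drop the first week and replace parental OP9 with human bone marrow mesenchymal stromal cells, which probably support these progenitors better. Mix them 3:1 with OP9-hDLL1, both irradiated, at 3,000 feeders per well, and add 1,000 progenitors with cytokines the following day. About 100-fold expansion is then plausible, or three million live cells, with a greater proportion being cDC1-like. Reports conflict, and serum-free OP9 cultures can also work, so test a few wells of each feeder mixture and base your forecast on your own gated counts.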